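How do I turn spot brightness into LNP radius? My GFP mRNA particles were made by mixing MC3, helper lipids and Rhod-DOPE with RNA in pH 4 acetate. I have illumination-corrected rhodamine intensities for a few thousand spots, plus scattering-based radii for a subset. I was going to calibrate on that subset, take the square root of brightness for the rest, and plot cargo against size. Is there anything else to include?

Expect to need the cube root. Rhod-DOPE is negatively charged and probably gets packed into the interior with cationic MC3 during acidic mixing, so its brightness follows volume. A square root would stretch a twofold radius difference to about 2.8-fold.

This has only been established narrowly, so fit log brightness against log radius in your subset to get the slope b. Then use r = r_ref × (I/I_ref)^(1/b). With b near 3, cargo per rhodamine should barely vary with size. For a signal that does follow area, label the PEG-lipid.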